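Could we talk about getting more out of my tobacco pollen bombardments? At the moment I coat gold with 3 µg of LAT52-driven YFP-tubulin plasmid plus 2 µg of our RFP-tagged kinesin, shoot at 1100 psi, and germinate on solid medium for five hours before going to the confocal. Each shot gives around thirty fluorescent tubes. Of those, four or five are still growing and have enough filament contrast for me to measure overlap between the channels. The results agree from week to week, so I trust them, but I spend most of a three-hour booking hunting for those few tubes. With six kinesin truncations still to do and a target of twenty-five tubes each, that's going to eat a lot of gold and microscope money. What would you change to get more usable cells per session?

I'd cut the DNA first. Five micrograms per shot is on the high side with LAT52, and your losses fit overexpression: spare YFP-tubulin hides the filaments, while excess kinesin can bundle microtubules and stall growth.

Spend one session comparing your current mix with 1 µg tubulin plus 1 µg kinesin, and with 0.5 µg of each. Keep the gold, pressure and pollen batch constant, and score usable tubes per shot, since the fluorescent total may fall. If your rejects are mostly the brightest tubes, this is very likely to help.

I'd also change how you run the session.

- Start looking at about three hours. Less protein has accumulated, and the tubes are shorter and less tangled. Stagger the shots so that each sample is imaged at a similar age, allowing longer if the RFP is still faint.
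- Do the hunting before your booking. Screen on a widefield microscope for dim to moderate tubes with vigorous streaming, mark their locations, and bring only the best samples.
- At the confocal, run a quick 10x or 20x tile scan and save candidate positions. Two frames a minute apart will show which are growing.
- Use fresh pollen and keep the plates humid, mounting each sample as late as you can because tubes deteriorate under a coverslip.

If dim tubes and untransformed neighbours also stall, look at the medium and handling instead, and compare an unshot plate. If only the shot pollen suffers, try 900 psi. If growth is fine but contrast stays poor, a stable line with modest YFP-tubulin expression would let you shoot the kinesin alone, though the months it takes only pay off if the project continues beyond these truncations.

Getting to ten usable tubes per shot would take you from about 35 shots to 15. Since expression level affects overlap, repeat your reference kinesin under the new conditions, then keep those conditions and your selection criteria fixed for all six.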